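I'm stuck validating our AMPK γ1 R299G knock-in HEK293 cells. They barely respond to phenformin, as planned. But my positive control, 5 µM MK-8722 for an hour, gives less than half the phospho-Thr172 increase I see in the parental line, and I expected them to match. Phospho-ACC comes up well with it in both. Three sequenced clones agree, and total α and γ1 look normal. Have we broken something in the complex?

Probably not. At 5 µM, MK-8722 can also activate AMPK through AMP, probably by impairing mitochondria. That boosts phospho-Thr172 in parental cells, but your AMP-insensitive knock-in misses the boost, as with phenformin. Direct ADaM site effects should persist: allosteric activation drives ACC phosphorylation, and protection from dephosphorylation probably explains the remaining Thr172 rise. Normal subunit levels, three concordant clones and good phospho-ACC argue for a functional complex.

1. Titrate MK-8722 from 0.01 to 10 µM in both lines, because phospho-ACC saturates early and could hide a partial defect. If energy stress explains the Thr172 gap, it should narrow at about 1 µM and below.
2. Compare phospho-Thr172 relative to total α on one blot, including vehicles. A higher knock-in baseline would also shrink the fold change.

If the phospho-ACC curves are similar, carry on with that as your positive control readout, using the lowest dose giving a strong signal, probably 1 µM or less. Only a large shift would justify γ1 immunoprecipitation to check assembly and kinase activity.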